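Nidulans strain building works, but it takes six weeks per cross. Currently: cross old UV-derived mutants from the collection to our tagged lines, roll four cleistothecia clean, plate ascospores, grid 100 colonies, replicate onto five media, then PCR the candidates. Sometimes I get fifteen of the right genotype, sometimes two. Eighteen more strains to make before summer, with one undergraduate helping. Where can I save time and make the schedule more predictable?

Run the crosses in overlapping batches of six, started weekly, and check cleistothecia before gridding. Selfed ones are my first suspect for your variable yield.

1. Clean eight to ten large cleistothecia per cross, streak a little of each suspension, and refrigerate the rest. Use only those segregating for colour or another marker.
2. Plate on medium selecting one wanted marker from each parent, where possible, to eliminate parentals.
3. Grid about 50 selected colonies onto only the informative media, then PCR six candidates from crude spore preparations.
4. Check map positions first. Linkage or translocations in UV mutants can make recombinants rare, and spore death may skew even a single marker from 1:1. If hybrids yield poorly, grid 200, or more if that cross's first counts call for it.

Have your undergraduate handle media and gridding, set up duplicate crosses, and reserve a fourth batch for repeats.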